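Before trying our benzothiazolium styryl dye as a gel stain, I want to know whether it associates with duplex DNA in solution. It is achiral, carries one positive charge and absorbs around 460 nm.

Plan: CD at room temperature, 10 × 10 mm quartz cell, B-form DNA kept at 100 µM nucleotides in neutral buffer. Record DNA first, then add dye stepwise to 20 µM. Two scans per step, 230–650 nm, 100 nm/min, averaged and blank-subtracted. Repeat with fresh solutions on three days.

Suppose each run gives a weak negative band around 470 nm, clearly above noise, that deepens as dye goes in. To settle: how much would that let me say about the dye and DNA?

That result would let me say that the dye associates with duplex DNA under these conditions. It would also be consistent with intercalation, although it would not establish the binding mode.

DNA bases absorb below about 300 nm, so a band at 470 nm must come from the dye. Could free dye produce it? That would require the dye to be chiral or to form assemblies with a preferred handedness. It is achiral, and any twisted conformations occur equally in both mirror-image forms, so their signals cancel. Aggregates in ordinary buffer likewise have no reason to favour the same hand in three fresh preparations. The band is therefore induced CD, arising because the dye is held in the chiral environment of the DNA.

The other details fit. The band deepens as more dye is available to bind, and it lies close to the absorption maximum, with an offset compatible with the red shift common on binding. Assuming an extinction coefficient of roughly 30,000–60,000 M⁻¹ cm⁻¹, the final absorbance will be about 0.6–1.2, which is workable for CD.

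A weak negative band is typical of an intercalator lying with its long axis roughly parallel to the long axis of the base pairs. Minor-groove binders usually give stronger positive bands, while dyes stacked along the helix often give paired positive and negative bands. Since sign and size depend on orientation, assigning the mode would take viscometry or linear dichroism. Nor does weak CD imply weak binding, and this titration alone would not give a dependable affinity.

I would record: “The dye binds B-form DNA in neutral buffer, giving a negative induced CD band compatible with intercalation.” That is enough to go on to measuring its fluorescence enhancement with DNA and trying it on a gel.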